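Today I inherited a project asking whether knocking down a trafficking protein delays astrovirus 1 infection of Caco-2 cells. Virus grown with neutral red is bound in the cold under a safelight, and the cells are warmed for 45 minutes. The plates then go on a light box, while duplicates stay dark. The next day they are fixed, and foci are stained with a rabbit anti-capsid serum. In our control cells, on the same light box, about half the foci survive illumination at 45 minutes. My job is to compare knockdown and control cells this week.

Seeing a serum and a 45-minute interval in one protocol makes me pause. If that serum were being added to live cells to stop entry, a genome release time would be a poor guide. Half-escape of this virus from polyclonal serum can take around two hours, and I would need a curve made with that serum to choose the interval.

But our serum only touches fixed cells, where it serves as a stain and cannot affect which virus survives. Light does the stopping, by inactivating virus whose genome is still packaged with the dye. The assay therefore reports genome release, and its interval was measured with the same readout, cells and lamp. The 45 minutes is appropriate.

I will go ahead with replicate wells of knockdown and control cells, keeping illumination identical. For each, I will divide the foci on the illuminated plate by those on its dark duplicate. Controls should sit near one half. A lower fraction in the knockdown would indicate a delay at or before genome release.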